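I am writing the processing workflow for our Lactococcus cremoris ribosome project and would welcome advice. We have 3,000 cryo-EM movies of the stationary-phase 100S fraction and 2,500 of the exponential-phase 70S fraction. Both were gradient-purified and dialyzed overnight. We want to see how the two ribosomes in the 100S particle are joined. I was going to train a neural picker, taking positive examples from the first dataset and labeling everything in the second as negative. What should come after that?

Change the training labels first. The exponential 70S images may be full of true 100S dimers, and marking them negative would teach the picker to reject your target.

Lactococci use the long form of hibernation promoting factor, HPF. Two copies of this protein hold on to each other, so a ribosome can travel in the 70S band with an unused binding domain attached. The likely result is that it recruits an empty ribosome somewhere between fractionation and freezing. A dependable negative set needs cells without HPF, or without its C-terminal dimerization domain.

Open a few dozen micrographs from each dataset and annotate them by the same rules, expecting both particle types in both. With D dimers and M monomers, report 2D/(2D+M) as the share of ribosomes paired on that grid. Do not read it as a cellular value.

Next, test the picker on annotated images withheld from training. Watch for boxes that miss the sparse middle of a dimer, and for monomers that survive 2D and 3D sorting. If these persist, switch to hand picking. A neural picker, or locating single ribosomes and then their partners, may work, but needs that test.

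Accept pairs as real when their small subunits meet at a recurring interface, even if the partners swivel considerably around it. Then put the dimers from both datasets through one classification, recording each particle's origin. If both origins populate the same classes, merge them, which could enlarge your stack substantially. Finish by refining under a soft mask around one ribosome or subunit, such as the 30S next to your interface.

Support for this behavior is narrow, and nobody knows at which step the pairs form. If you have leftover dialyzed 70S, blot it for HPF and sediment it again. A fresh 100S peak would show that dimers are already present in the tube.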